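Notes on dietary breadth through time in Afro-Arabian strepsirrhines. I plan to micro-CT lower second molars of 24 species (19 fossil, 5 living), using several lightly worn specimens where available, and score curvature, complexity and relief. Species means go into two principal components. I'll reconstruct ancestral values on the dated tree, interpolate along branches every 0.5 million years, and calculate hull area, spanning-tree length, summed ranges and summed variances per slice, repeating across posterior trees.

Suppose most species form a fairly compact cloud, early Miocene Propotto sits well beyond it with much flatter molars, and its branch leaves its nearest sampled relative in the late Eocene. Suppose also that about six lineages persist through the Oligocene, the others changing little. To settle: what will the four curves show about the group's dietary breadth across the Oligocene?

With about six lineages per slice and five barely moving, any trend depends on the sixth. Could Propotto alone produce it? That would require a displacement large relative to the cloud and a branch crossing the interval, and both apply. If the split is at roughly 37 million years and Propotto at roughly 20, interpolation assigns nearly two thirds of that branch's change to the Oligocene.

As this point moves outward, it stretches the hull, lengthens the spanning tree, extends the ranges and inflates the variances. Agreement among the four metrics is therefore not independent support. Posterior trees will shift the dates but retain the assumption of gradual change.

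Propotto's flat molars are real evidence of a different diet by the early Miocene. However, no sampled tooth on its branch dates the flattening. It could have happened in the late Eocene, during the Oligocene or shortly before Propotto appears, and each history gives a different curve.

I'll rerun everything without Propotto, including the ancestral reconstruction, then compare versions with its change placed early or late on the branch. I'll also plot the observed species by time bin.

All four curves will probably climb through the Oligocene and become roughly flat without Propotto. The climb will reflect one Miocene species projected backward, so it will not establish that the group's diet broadened during the Oligocene.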